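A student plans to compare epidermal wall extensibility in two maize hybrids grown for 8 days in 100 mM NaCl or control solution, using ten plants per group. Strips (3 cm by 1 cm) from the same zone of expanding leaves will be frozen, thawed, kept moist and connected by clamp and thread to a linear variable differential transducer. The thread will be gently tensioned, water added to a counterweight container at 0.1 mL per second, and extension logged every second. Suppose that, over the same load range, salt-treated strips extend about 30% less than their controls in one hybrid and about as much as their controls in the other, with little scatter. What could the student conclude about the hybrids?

Adding water at 0.1 mL per second raises the load by about 1 mN each second, or 6 grams per minute. The steadying tension could use up some extension before logging starts, but a rough preload of 0.2 to 0.5 grams equals only 2 to 5 seconds of filling, against perhaps 10 to 20 grams over a run. It mainly removes slack and applies to every group. Producing the result would require a consistent extra stretch in just one group, which is unlikely.

Equal load also need not mean equal wall stress. Explaining 30% less extension through geometry alone would require roughly 40% more load-bearing wall in one hybrid's salt-treated strips. Some thickening is plausible and could be checked by wall mass per unit length, but it would change the explanation for the stiffening, which would remain real.

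The student could conclude that the hybrids respond differently: salt lowers extensibility by about 30% in one and has little effect in the other, supported by a hybrid-by-treatment interaction. This applies to epidermal walls provided the strips are peels, since veins would carry much of the load in whole leaf. Loading over minutes measures combined elastic and plastic yielding, so linking it to growth or salt tolerance requires growth measurements.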